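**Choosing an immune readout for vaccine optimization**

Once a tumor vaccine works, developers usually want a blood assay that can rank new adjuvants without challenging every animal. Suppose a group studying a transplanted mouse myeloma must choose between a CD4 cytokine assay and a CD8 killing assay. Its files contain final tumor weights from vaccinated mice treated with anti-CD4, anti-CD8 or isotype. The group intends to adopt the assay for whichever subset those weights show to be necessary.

A choice made directly from these weights could leave the group ranking adjuvants without measuring a protective response. Tumors sometimes express markers foreign to their lineage. A depleting antibody may then restrain the tumor while removing the lymphocytes that controlled it, so those lymphocytes seem unimportant. CD4 on MOPC315 myeloma is a reported example, although the evidence is slight and each line needs its own check.

1. Establish whether the tumor carries either target, since everything else depends on this. Stain the actual challenge stock with the depleting clones, including a viability dye, Fc blocking, isotypes and splenocytes. Repeat with tumor from untreated mice, excluding host lymphocytes.

2. Give unvaccinated mice antibody or isotype. Slower growth under antibody indicates an effect independent of the vaccine. Persistence in hosts without T cells favors direct action over removal of regulatory T cells.

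3. For a positive tumor, choose and validate another design. One option is deleting the target, then confirming preserved growth and protection and loss of the direct antibody effect. Another is transferring negatively selected T cells from vaccinated or control donors, with and without the subset. Genetically deficient hosts also serve, although their priming is altered. Earlier depletion is unreliable because antibody persists.

4. For a negative tumor, cross vaccine or control with antibody or isotype. A starting CD8 schedule is 100 µg every other day for two weeks, beginning two days before challenge, and weekly thereafter. Adjust it to measured depletion.

5. Under each antibody condition, calculate protection as mean log burden in controls minus mean log burden in vaccinated mice. The subset's contribution equals protection under isotype minus protection under depletion. Depleted controls must grow tumors well above the detection limit. This arithmetic cannot reliably correct for direct killing, which changes the burden that immunity faces.

If protection survives depletion and direct action has not been excluded, record the subset's role as undetermined and retain both assays.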